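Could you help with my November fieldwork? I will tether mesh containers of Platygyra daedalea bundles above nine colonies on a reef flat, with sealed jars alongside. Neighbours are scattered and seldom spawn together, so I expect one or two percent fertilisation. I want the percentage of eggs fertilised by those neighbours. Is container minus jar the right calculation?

No. This coral can self-fertilise in mesh even when sealed jars show nothing, for reasons still unclear, so your entire difference could be selfing.

Take tissue from the nine donors and their gravid neighbours. Rear each donor's embryos separately for at least 36 hours, genotype larvae and adults, and assign paternity with the mother included as a possible father. Then multiply total fertilisation by the fraction of genotyped larvae that are outcrossed. If sequencing is out of reach, call your total an upper bound on outcrossing and state that it might all be selfing.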